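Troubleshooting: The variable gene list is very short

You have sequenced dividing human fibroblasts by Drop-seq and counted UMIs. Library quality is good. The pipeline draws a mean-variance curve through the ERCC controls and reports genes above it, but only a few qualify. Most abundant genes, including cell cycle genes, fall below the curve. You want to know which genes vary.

Genes lying well below a supposed noise floor suggest that the floor is too high. Droplet spike-ins can scatter much more than endogenous RNA, whose depth-adjusted technical noise is essentially Poisson.

Abandon the curve and remove the ERCCs. Recompute totals N_i for all n cells, then use each gene's counts k_i to get M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Select genes whose V/M significantly exceeds ratios simulated from Poisson(N_i × M). Results vary between labs, so make sure scarce transcripts centre near V/M = 1.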